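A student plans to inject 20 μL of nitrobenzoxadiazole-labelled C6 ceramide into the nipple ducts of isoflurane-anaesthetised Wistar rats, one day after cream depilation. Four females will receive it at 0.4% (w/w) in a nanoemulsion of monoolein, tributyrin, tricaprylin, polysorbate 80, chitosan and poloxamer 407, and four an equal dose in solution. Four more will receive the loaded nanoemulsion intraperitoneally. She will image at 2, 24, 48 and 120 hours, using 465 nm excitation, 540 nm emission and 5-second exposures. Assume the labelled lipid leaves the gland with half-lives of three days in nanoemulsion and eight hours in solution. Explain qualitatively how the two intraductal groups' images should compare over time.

Both groups should show a bright, localised signal over the injected gland at 2 hours, but the nanoemulsion signal should last much longer. The solution signal should be faint by 24 hours and at or near background by 48, while the nanoemulsion signal should fade gradually and probably remain visible at 120 hours.

This follows from the half-lives. With a half-life of three days, about 98%, 79%, 63% and 31% of the dose remains at the four imaging times. With a half-life of eight hours, the corresponding amounts are about 84%, 13%, 2% and effectively zero.

Blue excitation and green emission penetrate tissue poorly, and skin autofluoresces at these wavelengths, so it is reasonable to ask whether the label will be seen at all. That would matter for a deep or dilute source. Here, roughly 80 µg of labelled lipid is concentrated in a small gland directly beneath depilated skin, which should give ample signal. Both groups also share the same overlying tissue, so attenuation dims them similarly without changing their order of disappearance. The dye's brightness depends on its surroundings, so the starting intensities need not match exactly, but that effect is modest beside a retention difference of roughly fortyfold at 48 hours.

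The images should thus separate clearly from 24 hours onward, with a persistent fluorescent patch marking the glands that received the nanoemulsion.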